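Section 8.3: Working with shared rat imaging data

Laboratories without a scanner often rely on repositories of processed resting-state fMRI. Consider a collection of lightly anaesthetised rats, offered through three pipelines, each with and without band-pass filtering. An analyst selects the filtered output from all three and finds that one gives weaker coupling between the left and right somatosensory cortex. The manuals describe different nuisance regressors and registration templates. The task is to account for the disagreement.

Verify the filtering before consulting the manuals, because a labelled step may never have run. For every rat and pipeline, find the largest absolute difference between filtered and unfiltered series. Zero exposes an option that changed nothing. Next, plot spectra using the correct repetition time. Real filtering strongly suppresses power above the upper cutoff.

Recompute each animal's pipeline gap in z = arctanh(r) with filtering matched, for example by filtering all the unfiltered series yourself. Report the change as the mismatch's contribution. Much of a large gap may remain, and documented differences must then be tested individually.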